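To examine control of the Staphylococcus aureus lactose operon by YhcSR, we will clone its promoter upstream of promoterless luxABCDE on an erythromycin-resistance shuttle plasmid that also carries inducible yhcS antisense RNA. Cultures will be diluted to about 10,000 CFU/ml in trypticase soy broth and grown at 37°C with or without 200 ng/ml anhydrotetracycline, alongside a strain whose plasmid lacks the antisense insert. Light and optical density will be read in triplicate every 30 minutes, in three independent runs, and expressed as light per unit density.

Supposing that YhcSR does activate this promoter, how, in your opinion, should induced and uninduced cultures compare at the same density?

I'll start with timing, since old protein could hide a knockdown. Going from 10,000 CFU/ml to a readable density of roughly 50 million takes about twelve doublings. That dilutes pre-existing YhcS and luciferase several thousandfold, so the light I measure comes from enzyme made under induction. The inducer should last too: 200 ng/ml is about 0.5 µM, or millions of molecules per cell even at 100 million cells per ml, far more than TetR can bind.

Could transcription from elsewhere on the plasmid drive lux? Constant background would shrink the fold difference without reversing it. Readthrough from the induced antisense promoter matters more, because it would add light only in induced cultures. But if knockdown cut lactose promoter output to, say, a third, readthrough would have to supply two-thirds of the original signal to erase the drop. That needs the right orientation and little termination in between, and nothing here points to such an arrangement. The insert-free strain should reveal substantial inducer-driven light, as well as effects of anhydrotetracycline itself.

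Then I wonder about the light reaction, which needs oxygen, reduced flavin and ATP. Dense cultures can run short of oxygen, and YhcSR depletion will probably slow growth. Comparing at the same density in exponential phase largely matches oxygen and nutrient use. Any remaining metabolic burden would probably dim the induced cells, so it could exaggerate the drop but is unlikely to reverse it. A constitutive lux reporter would show how much it contributes.

I therefore expect induced cultures to give less light per unit density than uninduced cultures at the same density, plausibly severalfold less, though the size depends on the knockdown. They will probably reach that density later, and the comparison will be clearest in early to mid exponential growth. The strain without the antisense insert should show little difference with or without inducer.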